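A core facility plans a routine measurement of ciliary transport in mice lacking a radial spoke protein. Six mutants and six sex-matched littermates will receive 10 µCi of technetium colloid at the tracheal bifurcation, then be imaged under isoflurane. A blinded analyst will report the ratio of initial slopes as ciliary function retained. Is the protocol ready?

The calculation assigns an entire outcome to one mechanism. If a fallback yields the same outcome, failure passes for function. Protein chemists encounter this when engineered bacteria substitute ordinary amino acids for phosphoserine, giving plentiful product with little phosphate.

Here the fallback is quiet breathing, which sweeps tracer mouthward. Even completely immotile cilia could be reported as 80% functional.

The protocol therefore needs changing. No fixed correction will serve, since airflow does most when cilia do least. Euthanize both groups by ketamine/xylazine overdose, confirm death, then immediately deposit tracer and image at 37°C with bodies horizontal. As laboratories have not all seen the same effect, confirm that normal clearance largely survives euthanasia and that known immotile mice drop to about zero.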